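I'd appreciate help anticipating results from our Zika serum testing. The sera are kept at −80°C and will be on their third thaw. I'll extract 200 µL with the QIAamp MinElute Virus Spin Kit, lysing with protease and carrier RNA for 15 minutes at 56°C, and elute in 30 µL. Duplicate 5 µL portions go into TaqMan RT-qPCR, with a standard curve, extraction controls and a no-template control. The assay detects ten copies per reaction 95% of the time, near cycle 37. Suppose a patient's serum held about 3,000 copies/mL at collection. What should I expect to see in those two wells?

At 3,000 copies/mL, your 200 µL of serum contains about 600 copies. Each well receives a sixth of the eluate, so it would get 100 copies with perfect recovery, or roughly 50 to 80 with typical extraction losses. That is five to eight times your detection limit.

The third thaw could cost some RNA, since freezing can damage virions and expose their contents to serum nucleases. However, you would need to lose around 80 to 90% just to reach ten copies per well, where detection is still 95%. A few thaws from −80°C usually cause little change in a short RT-qPCR target, even when infectivity falls. A twofold loss would add only one cycle. Inhibition is also unlikely to consume that margin after column purification of this much serum, and an internal extraction control would reveal a shift of several cycles.

You should expect both wells to be positive, at roughly cycle 34 to 35. With efficient amplification, 100 copies would cross about 3.3 cycles before your ten-copy limit, near 33.7, and ordinary losses will put you slightly later. The duplicates should usually agree within about half a cycle to one cycle, since random sampling is modest at these copy numbers. The calculated serum concentration may come out somewhat below 3,000 copies/mL if your standards bypass extraction. A negative well would be unexpected and would warrant checking the controls and repeating the extraction before blaming the thaws.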